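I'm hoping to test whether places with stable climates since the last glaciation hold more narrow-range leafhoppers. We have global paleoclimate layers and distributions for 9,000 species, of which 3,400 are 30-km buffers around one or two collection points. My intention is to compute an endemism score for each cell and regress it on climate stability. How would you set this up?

Fix the response variable first. Those buffers generally underestimate range area A, so scores built from 1/A spike wherever entomologists worked, and your regression could end up explaining their travels. Build cell totals from 1/(A + c), initially with c = 60,000 km². A buffer-sized constant is much too weak. As this default is unvalidated, inspect maps at widely spaced values between 0 and 120,000 km². Settle on the least damping that suppresses pinpoint peaks without losing securely known small centers. Only then fit climate, reporting whether the relationship changes with c.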